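The jaw of a whole mouse embryo can stay blank when stained for a weakly expressed gene, even with extra probe and good signal in the limbs. Thin frozen sections reveal expression at the same age. The probe possibly struggles to enter dense tissue. In general, an agent that never arrives gives the same answer as a target that cannot respond.

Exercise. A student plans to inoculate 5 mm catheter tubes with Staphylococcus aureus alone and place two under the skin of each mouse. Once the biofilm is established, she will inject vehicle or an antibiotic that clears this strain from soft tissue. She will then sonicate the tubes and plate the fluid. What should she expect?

Solution. Again an agent must penetrate to a secluded site. The antibiotic corresponds to the probe, and the tube's interior to the jaw. Success in soft tissue, like signal in the limbs, doesn't establish access there. No blood passes through the tube, and host tissue and immune cells clog it, probably restricting drug entry. She risks seeing little or no reduction, and rejecting a drug that works.

An embryo can be sectioned after collection, whereas these tubes must be opened before the experiment begins. She should halve them lengthwise, then inoculate, and implant each with its lumen facing down onto the tissue. Controls need the same dimensions and placement. Any reduction will then describe activity against biofilm exposed to tissue, without showing that a closed device would be cleared.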